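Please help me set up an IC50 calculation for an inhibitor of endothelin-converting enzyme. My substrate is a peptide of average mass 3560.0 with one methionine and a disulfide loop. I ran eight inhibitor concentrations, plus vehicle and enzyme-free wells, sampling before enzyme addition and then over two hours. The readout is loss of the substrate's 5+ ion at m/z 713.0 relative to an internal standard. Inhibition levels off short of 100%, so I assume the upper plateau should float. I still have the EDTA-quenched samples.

Before fitting, make sure that substrate loss means cleavage. Oxidized substrate vanishes from m/z 713.0 while remaining uncut, and it can make up nearly half the peptide after two hours. Oxidation that continues while the enzyme is blocked would look like incomplete inhibition and could distort the IC50.

The essential change is to count oxidized full-length substrate in every well. Your enzyme-free wells cannot provide a dependable correction, because oxidation may come with the enzyme preparation. Support for that is sparse, but your stored samples will show what happened here.

1. Acquire full scans, such as m/z 300–1200, of the initial and final samples from the vehicle and highest-dose wells. Identify fragments and oxidized substrate.

2. Remeasure all samples with a channel for each full-length form. Use m/z = (3560.0 + 15.999n + 1.007z)/z for n oxygens and charge z. At 5+, the forms with zero, one and two oxygens appear at 713.0, 716.2 and 719.4.

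3. Integrate each peak separately, looking ahead of the parent for the sulfoxide.

4. Verify doubtful peaks by reduction. A cut within the disulfide loop adds 18 Da, easily confused with 16 Da at this charge on a single quadrupole. Reduction splits the cut product, while oxidized substrate stays in one piece.

5. Compute R = (unmodified + all oxidized areas)/internal standard area, and take R(t)/R(0) as the uncleaved fraction. If the total drifts with oxidation, correct the areas using relative responses from an intentionally oxidized standard.

6. Confirm that falling totals come with growing fragments. Otherwise, investigate adsorption or other modifications.

7. Obtain initial rates v from the totals, calculate inhibition as 100 × (1 − v/v_vehicle), and fit a logistic curve against log concentration.

Report the oxidized fraction alongside the IC50, and consider partial inhibition only if the low plateau survives this recalculation.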